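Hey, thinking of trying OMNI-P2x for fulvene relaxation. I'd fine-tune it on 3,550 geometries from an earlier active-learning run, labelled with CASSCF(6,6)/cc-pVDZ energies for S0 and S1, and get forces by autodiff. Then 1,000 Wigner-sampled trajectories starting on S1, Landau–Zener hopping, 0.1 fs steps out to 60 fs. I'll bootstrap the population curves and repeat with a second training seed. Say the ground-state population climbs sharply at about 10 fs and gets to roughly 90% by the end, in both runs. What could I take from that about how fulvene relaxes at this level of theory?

Fine-tuning moves OMNI-P2x's pretrained surfaces towards your CASSCF energies, and autodiff gives the exact slopes of those fitted surfaces. Landau–Zener then sets the hopping probability from the S1–S0 gap and its curvature in time at each gap minimum. Your populations therefore depend mainly on how quickly trajectories reach the crossing region and how well the gap is described there.

With energy-only labels, I'd ask whether the slopes could be wrong enough to matter, since a model can fit points and still wander between them. But you're starting from a pretrained model, with 3,550 geometries of one small molecule chosen by active learning, and following it for only 60 fs. The early motion is also steeply downhill, with the energy falling by roughly an electronvolt as the exocyclic C=C bond stretches and the ring bonds rearrange. Fitting errors of, say, a few hundredths of an electronvolt over that path would alter the average force by a few percent and the arrival time by roughly a femtosecond or less. Poorly constrained slopes would also tend to differ between training runs, so agreement between seeds is useful, although it can't exclude a shared bias. I wouldn't expect force errors to overturn a result this broad.

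I'd take it that **fulvene undergoes ultrafast internal conversion on these CASSCF(6,6)/cc-pVDZ surfaces with Landau–Zener hopping**, with the first major transfer at about 10 fs and about nine-tenths of the population in S0 by 60 fs. Ten femtoseconds is roughly half a C=C stretching period, which fits a first encounter with the intersection seam driven by bond stretching, before much methylene twisting can develop. The remaining population would then transfer on later passes.

With 1,000 trajectories, the 95% sampling interval on the final population is roughly ±2 percentage points, so “about 90%” is the right precision to report.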